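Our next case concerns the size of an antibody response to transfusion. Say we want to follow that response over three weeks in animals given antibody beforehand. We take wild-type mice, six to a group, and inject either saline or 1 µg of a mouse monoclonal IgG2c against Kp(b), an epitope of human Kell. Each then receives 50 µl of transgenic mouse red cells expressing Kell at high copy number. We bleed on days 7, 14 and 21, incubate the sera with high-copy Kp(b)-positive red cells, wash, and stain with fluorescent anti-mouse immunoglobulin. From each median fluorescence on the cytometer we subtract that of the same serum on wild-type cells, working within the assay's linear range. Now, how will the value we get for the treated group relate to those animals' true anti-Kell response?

Your secondary cannot distinguish the injected monoclonal from antibody the mice make, and subtracting wild-type cells won't remove it, since it is Kell-specific. So it is worth working out how much could still be free when you bleed.

One microgram is about 4 × 10^12 molecules, which would give roughly 1 µg/ml in plasma at the outset. You then add roughly 3 to 5 × 10^8 red cells, so there are only about ten thousand antibody molecules per cell. High-copy cells should take up much of that, and bound antibody is either cleared with the cells or antigen, or spun out when you prepare serum. Even with no absorption, distribution into tissues and a half-life of about a week would leave only a few tenths of a microgram per millilitre on day 7. With absorption, I would roughly expect tens of nanograms per millilitre or less, falling thereafter. An established response, plausibly micrograms per millilitre or more, would dwarf this. Carryover would matter only if the mice made almost nothing, and then mainly at the first bleed.

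Surviving transfused cells could also absorb some of the recipients' own antibody and lower the reading. That capacity is finite and applies to both groups, however, so it is more likely to trim a small early signal than to conceal a sustained response. The residual monoclonal is also far too scarce to block the assay's target cells.

I would expect the treated group's value to track its own circulating anti-Kell response closely, with negligible inflation from the injection. You can compare it directly with the saline group and read a clear rise or fall as enhancement or suppression. Only a barely positive day 7 value would need cautious interpretation.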